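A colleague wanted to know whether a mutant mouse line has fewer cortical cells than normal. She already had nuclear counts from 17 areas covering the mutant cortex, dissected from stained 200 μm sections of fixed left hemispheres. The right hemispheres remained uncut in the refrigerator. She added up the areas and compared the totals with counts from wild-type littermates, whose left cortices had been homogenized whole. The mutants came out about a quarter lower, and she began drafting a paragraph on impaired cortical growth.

The preparation alone could explain this gap. Cutting cortex into sections and small pieces can lower summed counts by some 25-30% without any visible loss, and only the mutants were handled that way. She should count their right cortices whole, matching boundaries and white matter treatment throughout, and compare those totals with the wild types. To recover regional numbers, she should multiply each mutant's counts by its intact total divided by its regional sum, assuming symmetric hemispheres and uniform loss. The growth claim must wait for the comparison between intact cortices.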